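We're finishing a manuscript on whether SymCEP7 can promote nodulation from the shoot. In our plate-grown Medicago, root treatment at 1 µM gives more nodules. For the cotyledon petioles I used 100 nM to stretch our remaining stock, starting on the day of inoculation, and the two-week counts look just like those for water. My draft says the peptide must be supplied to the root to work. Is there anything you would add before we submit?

That sentence would mistake an excessive dose for an unresponsive shoot. On petioles, 100 nM falls in the gap between promotion, at 10 pM to 10 nM, and reduced, delayed nodulation, at 1 µM. Your tenfold dilution was too small, probably because shoot delivery avoids the endodermal barrier that excludes most root-applied peptide.

Hold the manuscript and run seven tenfold concentrations from 1 pM to 1 µM alongside water, with roughly 24 seedlings each. Expect 10 nM to serve as your positive control. From four days of age, maintain a 10 µl petiole drop by refilling it daily for five days, without drips. Have the first drop in place by inoculation, and give any root group a head start of at least 48 hours.

Record nodules partway through and at two weeks. Use separate two-sided comparisons with water, since one fitted slope would mask the reversal, and confirm in an independent run. Finally, check that 10 nM increases both nodule number and 48-hour shoot miR2111 precursor expression in wild-type plants but not in cra2 mutants.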